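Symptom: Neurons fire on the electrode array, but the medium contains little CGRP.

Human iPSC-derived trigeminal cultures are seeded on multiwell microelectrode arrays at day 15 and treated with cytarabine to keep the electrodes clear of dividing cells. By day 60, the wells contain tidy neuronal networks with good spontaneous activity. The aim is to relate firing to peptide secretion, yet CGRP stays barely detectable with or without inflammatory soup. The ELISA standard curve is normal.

Suspect the cytarabine first. An antimitotic can deplete the flat cells that surround trigeminal placodes, and these appear to supply a signal that maintains peptidergic identity. Neurons deprived of them may fire well while no longer making CGRP, so stronger stimulation or concentrated samples are unlikely to help. Adding rat astrocytes, a common remedy on arrays, can bring back basal secretion without restoring the response to soup.

1. Stain a mature sister well. RUNX1 and RET without CGRP point to a non-peptidergic fate.
2. Start a new differentiation. Around day 15, detach the complete culture with Accutase, watching under the microscope, and gently reduce it to single cells. Do not pick or sort.
3. Suspend the cells in medium made with N2, B27 lacking vitamin A, 0.2 mM ascorbic acid, 20 ng/mL BDNF and 2 µM forskolin.
4. Plate on Matrigel, using 200,000 cells multiplied by the seeded area in cm². Matrigel and forskolin together help the cells survive replating.
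5. Leave out the cytarabine, and let the supporting layer remain until the assay at day 55 or later. This is the most important change.
6. Co-stain for CGRP and a neuronal marker. The large majority of neurons should be positive, although the well will contain other cells.
7. Collect medium after 24 hours of soup or vehicle, with identical forskolin, and divide the soup reading by the vehicle reading. Look for roughly a three- to fivefold rise.
8. Include 80 mM KCl for four hours as a positive control. Check that 10 µM sumatriptan, present from one hour before stimulation until collection, suppresses evoked release.

The evidence behind this preparation is limited, and a supporting layer may affect electrode contact. Pilot a few arrays for both recording quality and release. If an antimitotic seems necessary, compare treated and untreated wells before relying on it.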